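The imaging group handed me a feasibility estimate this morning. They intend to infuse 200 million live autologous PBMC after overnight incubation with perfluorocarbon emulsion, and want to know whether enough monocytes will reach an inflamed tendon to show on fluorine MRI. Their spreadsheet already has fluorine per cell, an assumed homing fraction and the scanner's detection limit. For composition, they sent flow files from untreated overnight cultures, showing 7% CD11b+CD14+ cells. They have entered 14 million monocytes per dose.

Everything downstream rests on that 14 million, and it describes unlabeled cells. After labeling, I should allow for just 5–12% of that frequency, however healthy the harvest looks. So 200 million × 0.07 × 0.05–0.12 gives 0.7–1.7 million identifiable monocytes. Their predicted monocyte signal could be tenfold too high.

I'll model that range provisionally, since its support is slim. I'll also request absolute counts from paired labeled and unlabeled cultures, including CD64 with HLA-DR. Cells left in the flask contribute no signal, whereas cells that merely lost CD14 still could.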